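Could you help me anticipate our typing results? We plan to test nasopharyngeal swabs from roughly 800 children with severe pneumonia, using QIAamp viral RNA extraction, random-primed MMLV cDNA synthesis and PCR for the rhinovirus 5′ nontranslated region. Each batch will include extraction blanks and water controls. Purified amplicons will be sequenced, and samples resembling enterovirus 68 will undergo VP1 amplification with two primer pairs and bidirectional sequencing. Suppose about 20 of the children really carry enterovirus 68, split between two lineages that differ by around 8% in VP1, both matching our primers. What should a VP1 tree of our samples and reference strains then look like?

My first question is whether a rhinovirus screen would find these children at all. Rhinoviruses and enteroviruses share conserved stretches of the 5′ nontranslated region, and enterovirus 68 is readily picked up by many such assays. With the primers matching both lineages, I see no reason for either to drop out selectively. Some weak samples may fail at the less sensitive VP1 step, but that would remove a few tips without changing the shape of the tree. Recombination can make the nontranslated region misleading for typing, but here it only selects candidates, and VP1 establishes their identity.

Next I consider whether copying errors could blur or invent the split. An 8% difference amounts to roughly 50 substitutions in a 600-base read, or about 75 across the whole gene. MMLV and PCR errors are scattered among molecules and mostly disappear in a directly sequenced consensus. Even a very weak sample should acquire no more than an occasional false base, far too few to move it between lineages.

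Carryover could create spurious identical sequences, but it would have to be extensive to obscure two real groups, and the blanks and water controls should reveal contamination on that scale. Some identical sequences are expected anyway among children infected in the same outbreak.

I would therefore expect up to about 20 sequences, probably a few fewer, all falling within enterovirus 68 and forming two distinct, well-supported clusters. Identity between the clusters should be around 92%, with much shorter branches within each, perhaps roughly 0 to 2% divergence if circulation was recent and local. Each cluster should sit beside reference strains of its own lineage, provided these are included, so the two need not be each other's closest relatives. The old Fermon prototype should lie apart from both, and other enterovirus types much farther away.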